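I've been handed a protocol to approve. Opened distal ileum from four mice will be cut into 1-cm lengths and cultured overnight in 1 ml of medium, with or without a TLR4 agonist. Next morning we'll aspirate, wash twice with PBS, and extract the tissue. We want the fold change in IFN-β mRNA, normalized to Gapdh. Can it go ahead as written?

Three lots of liquid go to waste before we measure anything. That's harmless only if they take nothing distinctive with them. Otherwise the answer drifts toward whatever withstands the cleanup. I remember this from worm extracts, where spinning out debris also removes membranes, and a protein that has merely moved onto them seems to have dwindled despite good loading controls.

What would our aspirator take? Villi, which come away during overnight culture along with their epithelium and immune cells. All of the measurable response can be in them. We could get a fold change near one, with respectable Gapdh from the wall, and go chasing an earlier peak for no reason.

I'll amend it before signing. Medium and washes get saved cold and spun, with 500 × g for five minutes at 4 °C as a first setting. In a pilot I'll look for villi in the pellet and spin longer if fragments still float. Pellet and wall each get their own extraction and fold change. Treated and control lengths must also share a mouse and Peyer's patch status, as villi from patch-bearing lengths can give larger responses.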